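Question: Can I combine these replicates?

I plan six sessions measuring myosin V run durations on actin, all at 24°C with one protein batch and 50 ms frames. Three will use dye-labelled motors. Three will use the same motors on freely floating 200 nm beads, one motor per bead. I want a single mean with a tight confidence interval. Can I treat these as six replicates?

Best answer: Half your molecules carry an object far bigger than themselves. Attachments can change what a protein binds and for how long, and replication merely repeats that bias. For instance, an enzyme reporter can hinder a bacterial protein's delivery into host cells when fused at one end, possibly by hiding a signal, however often you run the assay.

Your bead may bias the result upward. Kinesin-1 towing 3 kb of DNA can show runs roughly 35–50% longer, probably because it diffuses away slowly and rebinds between frames. That is only grounds for suspicion with myosin, but pooling could give you a mean that describes neither condition.

Negligible drag doesn't guarantee unchanged runs, so put both forms in every session, distinguished by colour. Fit them separately with the same minimum duration and bootstrap the ratio of means. A good single-exponential fit won't clear the beads, since merged runs remain exponential. Use the bead-free runs for the motor's own duration.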